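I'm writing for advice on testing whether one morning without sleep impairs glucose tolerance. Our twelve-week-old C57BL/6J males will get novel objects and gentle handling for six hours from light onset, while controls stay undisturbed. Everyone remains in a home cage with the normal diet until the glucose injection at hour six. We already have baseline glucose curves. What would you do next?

Find out what your mice eat and weigh, using each animal's hour-six weight on two preceding days as its reference. Responses are inconsistent across laboratories: handled mice may double their intake, or eat no extra and lose some 5% of their weight. Either could shift glucose curves independently of sleep.

Should they eat more, match consumption or take food from both groups for those six hours. Check the scale regardless, since they could still be underfed. Should weight decline, pair-feeding alone won't resolve it. Supplement the handled mice, or compare fed, handled mice with both fed and fasted sleepers.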